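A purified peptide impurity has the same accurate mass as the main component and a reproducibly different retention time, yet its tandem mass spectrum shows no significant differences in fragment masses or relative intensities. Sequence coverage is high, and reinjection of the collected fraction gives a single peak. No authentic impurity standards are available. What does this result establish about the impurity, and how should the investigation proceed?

It establishes that the impurity is very likely an isomer, stable enough to isolate rather than a rapidly interconverting conformer. It does not identify or locate the change. Epimers, isoaspartate and Leu/Ile substitutions can all give indistinguishable spectra.

1. Co-inject with the main component to confirm the separation.
2. Compare other precursor charge states, especially higher ones, at several collision energies in replicate, since one charge can hide local intensity differences despite full coverage. In a long peptide, a local gain in doubly charged y ions may suggest a central D residue, but needs confirming.
3. Digest both and find the fragment whose retention shifts or whose cleavage is blocked.
4. Test that fragment by hydrolysis in DCl/D2O and chiral analysis, which corrects for racemisation during hydrolysis. Use ETD or a PIMT assay for isoaspartate, particularly if Asp is present.
5. Synthesise the leading candidate and confirm coelution under two different conditions.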